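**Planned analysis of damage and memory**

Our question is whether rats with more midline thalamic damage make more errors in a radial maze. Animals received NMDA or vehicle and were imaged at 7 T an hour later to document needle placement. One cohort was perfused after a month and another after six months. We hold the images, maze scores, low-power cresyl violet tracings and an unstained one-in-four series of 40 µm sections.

Errors will be regressed on cohort and NeuN lesion volume, calculated from the spare series as summed neuron-free area × 0.16 mm. The existing tracings would distort the slope: glial staining hides about half the lesion, and late survivors are underestimated further.

One-hour T2 brightness, which is then at its widest and barely present with vehicle, will serve only to flag failed infusions. It exceeds final volume about fivefold and too variably to rescale.

Because laboratories disagree, the analyst should first verify both biases by plotting each measure against NeuN volume.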